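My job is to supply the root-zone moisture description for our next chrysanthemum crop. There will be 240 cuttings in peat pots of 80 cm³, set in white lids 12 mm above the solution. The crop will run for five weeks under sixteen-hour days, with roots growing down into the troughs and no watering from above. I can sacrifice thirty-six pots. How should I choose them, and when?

The geometry on planting day won't be the geometry a fortnight later, because an empty space will acquire strands joining a liquid to a porous solid. When such strands are wet, they tend to pull together, enclosing channels fine enough for water to climb. Whether that happens depends on how they chance to lie.

Each plant may therefore build its own wick, or fail to. Sampling only at the start could make me understate later moisture by 40 percentage points or more. Pooling everything could give a middling value that conceals both extremes.

With chrysanthemums at this spacing, a bundle of only three roots can keep peat over 70% water by volume. Before roots cross, it can be under 30%. I need to sample by connection as well as by age.

I'll record gap and pot height, then look under the lids with a mirror, since raising them could draw loose roots together. My classes will be no roots in solution, separate roots, and continuous wet bundles. I'll take eighteen pots shortly after transplanting and eighteen after establishment, spread over the classes present. The separate-root pots need their own measurements, as I can't predict them. Percent water will be 100 × grams lost in the oven / 80, and I'll report moisture and frequency for each class on each occasion.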